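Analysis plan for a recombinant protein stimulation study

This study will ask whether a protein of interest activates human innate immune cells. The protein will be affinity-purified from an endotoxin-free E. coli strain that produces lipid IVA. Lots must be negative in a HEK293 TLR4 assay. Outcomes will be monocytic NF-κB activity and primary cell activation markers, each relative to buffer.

Attributing every increase over buffer to the protein would risk counting bacterial contaminants as its biological effect. TLR4-negative material from this host can still strongly activate THP-1 reporters engineered with TLR4, MD2 and CD14. Those cells will screen every lot. Their parent will not, because it detects this background poorly despite strong responses to synthetic TLR2 ligands.

The primary comparison will be untreated versus polymyxin B resin-treated protein, with concentrations matched after recovery and function have been checked. Wells will contain 50,000 cells in 100 µl and be read at 24 hours. Buffer, ultrapure LPS and lipopeptide controls must work for a plate to count.

The resin strongly lowers this activity, although that is established only for one cobalt-purified protein on one clone. Primary cell responses after treatment will therefore be measured separately.

Lots that are silent untreated will proceed without resin. Active lots will be treated, retested and checked on primary cells. Persistent activity will be credited to the protein only if a mammalian-expressed version, which avoids this background, reproduces it.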